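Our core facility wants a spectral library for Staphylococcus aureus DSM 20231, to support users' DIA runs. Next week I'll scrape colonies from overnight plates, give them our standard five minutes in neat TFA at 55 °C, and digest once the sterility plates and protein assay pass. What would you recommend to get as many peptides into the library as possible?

Your biggest gain will come from replacing TFA with bead-beating. With this strain off plates, expect TFA to cost about two thirds of your peptide identifications, even with clean sterility plates and unremarkable protein readings.

Rinse the equivalent of 2 mL at OD600 = 1 in PBS, resuspend in 500 µL of 2% SDS and heat at 95 °C for 10 minutes. Beat with 0.1 mm silica at 6.5 m/s, three times for 45 seconds, resting 90 seconds between. Clear at 10,000 × g for 5 minutes, and plate to verify inactivation.

Capture 20 µg of supernatant protein on 150 µg of magnetic SP3 beads in 70% ethanol. Wash three times in 80% ethanol and once in acetonitrile. Add 100 µL of 100 mM HEPES (pH 8.5), 10 mM TCEP and 50 mM chloroacetamide for an hour at 37 °C, followed by 1:50 trypsin overnight at that temperature. SP3 generally leaves fewer missed cleavages than digesting these lysates in gel or solution.

Acidify, desalt on C18 and acquire your library from these peptides.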